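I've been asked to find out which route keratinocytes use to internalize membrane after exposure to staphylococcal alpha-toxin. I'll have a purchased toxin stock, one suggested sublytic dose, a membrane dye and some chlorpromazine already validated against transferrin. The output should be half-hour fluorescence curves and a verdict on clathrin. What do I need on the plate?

Curves alone could fool me. In glia, chlorpromazine inhibits uptake at low pneumolysin doses, yet adds cytotoxicity and fails at higher ones. I don't know whether my pairing does likewise, and separate controls won't tell me.

I'll plate vehicle, drug, toxin and both, then count the propidium iodide-positive fraction within that half hour. If the pair adds damage over either alone, I'll remeasure uptake and damage with less toxin. If damage is unchanged, reduced uptake will support clathrin at this dose, while unreduced uptake will send me to an unrelated clathrin inhibitor.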